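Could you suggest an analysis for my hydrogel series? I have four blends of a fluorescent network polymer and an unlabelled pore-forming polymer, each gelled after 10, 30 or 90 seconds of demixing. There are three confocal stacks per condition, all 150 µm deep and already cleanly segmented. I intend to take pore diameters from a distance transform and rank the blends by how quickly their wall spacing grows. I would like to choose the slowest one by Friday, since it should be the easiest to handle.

A quick ranking could award "slowest" to a blend that merely traps matrix droplets in its growing pores. The transform measures to the nearest fluorescent voxel, so a tiny, correctly segmented droplet near a pore's centre costs you about half the inscribed diameter.

Begin by scrolling through all conditions, paying most attention to 90 seconds. If there are inclusions, identify matrix objects that are disconnected in three dimensions and enclosed by pore. Single planes would make struts look detached too. Inspect objects at the boundaries visually. Relabel confirmed inclusions as pore in copied masks, log their volume fraction and retain the originals for composition.

Next, plot the same calibrated diameter against time from both versions, for all four blends. Any lag that vanishes was caused by inclusions, so rank using the corrected curves.

This correction is not well validated, so compare it with hand measurements spanning whole pores, using clean stacks to establish the offset. Finally, your late pores may exceed 150 µm. If so, image deeper or compare in-plane widths across the entire series.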